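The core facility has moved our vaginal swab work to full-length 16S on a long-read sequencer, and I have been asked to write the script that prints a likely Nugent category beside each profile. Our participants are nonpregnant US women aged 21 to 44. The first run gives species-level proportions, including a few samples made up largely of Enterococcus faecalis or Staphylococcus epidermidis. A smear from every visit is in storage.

I could code the scoring rules directly, but they would print 4–6 for these coccal communities, whose slides most often earn 0–3. Longer reads sharpen the names without turning proportions into cell counts.

Instead, I'll collapse taxa to match VALENCIA's names, assign the most similar centroid, and look up that subtype's usual smear category. IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) will return "probably 0–3," even with scant Lactobacillus reads. Support for those two entries is thin, so I'll have our stored smears scored blind and check the lookup table against them.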